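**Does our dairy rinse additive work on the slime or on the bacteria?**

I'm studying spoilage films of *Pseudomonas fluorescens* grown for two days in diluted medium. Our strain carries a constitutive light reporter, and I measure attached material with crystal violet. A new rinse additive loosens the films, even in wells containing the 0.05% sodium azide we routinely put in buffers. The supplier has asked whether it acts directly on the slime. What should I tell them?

You can't tell yet, because those cells may still be active. Established *Salmonella* biofilms can need around 6% (w/v) azide for 2 hours, and your species needs its own measurement. Expose two-day films to 0.5–10%, logging luminescence every quarter hour, and use the least that sustains background readings. Pretreat, then test additive against vehicle with azide retained or withdrawn, checking that azide alone spares biomass. Loosening despite darkness suggests direct action, while loosening only after withdrawal implicates active cells. Weigh this potentially lethal salt in a hood, and wash it out before acidic steps.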